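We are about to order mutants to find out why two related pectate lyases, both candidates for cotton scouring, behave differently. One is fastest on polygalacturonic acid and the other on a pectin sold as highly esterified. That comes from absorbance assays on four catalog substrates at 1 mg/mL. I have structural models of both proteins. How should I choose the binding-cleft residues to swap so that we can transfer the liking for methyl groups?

Hold the order until you have shown that the difference persists on pectins of equal chain length and across concentrations. Many lyases work faster on shorter chains, and length can predict activity better than degree of methylation (DM). If your esterified product is fragmented, you could be mapping a trait that neither protein has.

First, assemble around fifteen substrates, with polygalacturonic acid, several products sharing a DM, and no rhamnogalacturonans.

Second, profile each by size-exclusion chromatography with pullulan calibration. Note the apparent number-average molecular weight (Mn) and any broad or late peaks, especially in that esterified product.

Third, check the labels. Determine galacturonic acid (GalA) by colorimetry, then saponify and quantify methanol and acetate. Moles of each per 100 moles of GalA give DM and acetylation (DA).

Fourth, record both enzymes' initial rates at 235 nm, using 0.5 mg/mL substrate and 1 mM calcium at pH 8.

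Fifth, subtract each predictor's mean and divide by its standard deviation. For each enzyme, fit rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA. The square permits an intermediate optimum. If substrates are scarce, drop DA first, provided it is below about 4%. Size dependence is only an association and is not universal, so estimate it for both proteins.

Sixth, make sure DM does not closely track Mn, and that removing any single pectin leaves the conclusion intact. Extra wells are not extra substrates.

Seventh, run 0.01–2 mg/mL series on three equally long, high-mass pectins near 0, 55 and 80% DM, fitting v = Vmax·S/(Km + S). Methylation often changes Km much more than Vmax, so your ranking at 1 mg/mL could invert on dilution. Compare Km and Vmax/Km, keeping only the latter if saturation is out of reach.

Finally, graph activity against measured DM, with Mn and concentration shown. If the adjusted rates and kinetics both separate the enzymes, swap the cleft residues that differ and assay the mutants on those same three pectins.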